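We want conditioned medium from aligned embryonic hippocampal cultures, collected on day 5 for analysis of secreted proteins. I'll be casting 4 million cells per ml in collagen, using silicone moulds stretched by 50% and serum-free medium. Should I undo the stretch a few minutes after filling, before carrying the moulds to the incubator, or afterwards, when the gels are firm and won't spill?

A gel firm enough to carry is also firm enough to transmit force. Cells suspended in fluid can move with it when the container shortens, while cells locked in a network probably take some of the load.

Waiting would put my neurons in that second position. Whatever the exact injury, most would be dead by day 3, although they'd stain well on casting day. I'd be collecting proteins leaked from dead cells and calling them secretion induced by alignment.

So the stretch comes off first, because the same strain is tolerated while the collagen is only starting to form fibrils. I'll load ice-cold, wait about five minutes at room temperature, release, and then allow 30 minutes at 37 °C before feeding. Before analysing any medium, I'll compare day 5 live/dead staining and metabolic activity with unstretched gels.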